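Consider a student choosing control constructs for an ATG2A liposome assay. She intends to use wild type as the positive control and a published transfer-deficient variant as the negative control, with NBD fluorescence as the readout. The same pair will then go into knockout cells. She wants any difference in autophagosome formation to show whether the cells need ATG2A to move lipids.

A control isolates one activity only if it retains the others. ATG2A also tethers membranes, and variants described as transfer-deficient should be expected to have tethering defects in vitro. This is working knowledge from the bench, not an established finding in cells. Because weak tethering can itself reduce dequenching, fluorescence alone cannot validate the construct.

The student should assay variant and wild type together at a few concentrations around 250 nM, following tethering by absorbance at 405 nm in the wells used for fluorescence. Liposomes alone provide the baseline, and protein alone exposes aggregation.

When both activities are reduced, the next steps are to check protein quality and to repeat both measurements on both proteins with 100 nM WIPI4 or His-tagged LC3B, looking for any recovery. When tethering remains impaired or goes unmeasured, her report must name it as an explanation that cannot be excluded. When tethering equals wild type and transfer is lost, she can interpret failed rescue by a normally expressed and localised variant as support for a transfer requirement.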